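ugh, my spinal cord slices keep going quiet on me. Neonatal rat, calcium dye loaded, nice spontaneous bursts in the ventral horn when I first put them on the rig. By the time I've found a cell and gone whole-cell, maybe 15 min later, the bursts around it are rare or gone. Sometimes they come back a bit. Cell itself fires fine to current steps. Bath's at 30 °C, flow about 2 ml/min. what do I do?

The slice may be fading from low oxygen or too much light, or internal solution may be blowing out of your pipette while you hunt. Silencing that stays local and partly recovers would favour the pipette.

To check, leave one slice for 20 minutes with no pipette, imaging only briefly at the start and end. If the untouched slice fades too, suspect oxygen, as 2 ml/min is marginal at 30 °C. Try 4 to 6 ml/min, short gas-tight tubing and 27 °C. If it only fades with prolonged imaging, cut the excitation light and find cells under infrared.

If it keeps bursting, approach with ACSF in the pipette, then with internal. Silencing only with internal implicates the solution. The potassium can temporarily block nearby cells, and any ATP gets broken down to adenosine, which can suppress transmission and bursting while leaving your cell able to fire. Protection by 100 to 200 nM DPCPX points to adenosine. Keep DPCPX as a diagnostic, since it can change bursting itself.

To limit spill, pick your cell before lowering the pipette, use only about 20 to 30 mbar in the tissue, and fill the tip with ATP/GTP-free internal. After sealing, allow 10 to 15 minutes for recovery.

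Should activity still run down, raising bath potassium to 5 or 6 mM often sustains it, though the bursts are then less strictly spontaneous.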